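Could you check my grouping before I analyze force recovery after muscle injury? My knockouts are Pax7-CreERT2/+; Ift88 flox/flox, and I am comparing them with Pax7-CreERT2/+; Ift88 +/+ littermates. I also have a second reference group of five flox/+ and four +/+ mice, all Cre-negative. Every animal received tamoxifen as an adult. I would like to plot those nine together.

Losing one Ift88 copy in adult muscle stem cells can reduce both ciliation and regeneration, so controls that include such mice make a knockout look milder. That loss requires Cre to excise the floxed allele. Your five flox/+ mice lack Cre and therefore keep two working copies, even after tamoxifen.

Go ahead and plot the nine together. Normalize each animal's force to its preinjury value as usual, and keep the Cre-positive +/+ littermates as your main comparison, since they also account for any effects of Cre itself.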